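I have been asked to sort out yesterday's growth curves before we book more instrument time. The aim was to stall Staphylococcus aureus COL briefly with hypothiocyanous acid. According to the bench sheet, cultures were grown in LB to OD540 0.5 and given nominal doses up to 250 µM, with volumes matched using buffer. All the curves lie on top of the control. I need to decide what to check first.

The usual move is to blame the stock, which can mislead in supplemented RPMI: despite its scarce thiols, even a true 250 µM barely delays COL there. But these cells were in LB, where they are more sensitive and 135–250 µM should stall them for roughly 60–120 minutes before recovery. Suspecting the stock is therefore right. I will make it fresh, remove the lactoperoxidase by filtration, and measure 2-nitro-5-thiobenzoate bleaching over 1 cm, taking molarity as ΔA412 × dilution factor / (2 × 14,150). Then I will repeat the doses.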